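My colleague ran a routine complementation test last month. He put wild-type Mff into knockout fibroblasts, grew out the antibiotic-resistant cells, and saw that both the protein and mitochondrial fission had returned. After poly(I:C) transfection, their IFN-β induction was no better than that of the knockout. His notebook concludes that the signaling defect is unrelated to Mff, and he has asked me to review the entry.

Results like these can arise when stable expression leaves Mff heavily phosphorylated at its AMPK site, serine 146. This form divides mitochondria but supports MAVS signaling poorly, so neither of his checks establishes antiviral function. The evidence for this explanation is narrow, and he should test it by comparing the phosphorylated-to-total Mff ratio with that of parental cells. He should then repeat the stimulation about a day after transiently transfecting wild-type Mff, or use a stable non-phosphorylatable S146A line. IFN-β above a matched empty-vector knockout would overturn his conclusion.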